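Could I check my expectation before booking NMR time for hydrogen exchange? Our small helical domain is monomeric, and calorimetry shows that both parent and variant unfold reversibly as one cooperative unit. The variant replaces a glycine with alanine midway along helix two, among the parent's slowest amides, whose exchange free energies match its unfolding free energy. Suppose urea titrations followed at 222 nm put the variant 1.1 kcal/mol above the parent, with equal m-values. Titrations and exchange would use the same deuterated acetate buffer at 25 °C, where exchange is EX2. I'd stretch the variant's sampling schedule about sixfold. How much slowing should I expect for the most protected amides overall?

At 25 °C, RT is about 0.59 kcal/mol, so an extra 1.1 kcal/mol makes the unfolded state about 6.4 times rarer. Under EX2, amides that exchange only through that state slow by the same factor. What needs checking is whether the stability you measure by circular dichroism carries over to the openings that permit exchange.

Matching buffer, isotope and temperature removes the usual offsets, and equal m-values make an extrapolation artefact unlikely. Alanine could favour residual helix in the unfolded state and add protection there. However, the parent's exchange and unfolding free energies agree, which suggests its open state is essentially unprotected, and one substitution is unlikely to change that much.

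Could the amides escape by another route once global unfolding becomes rarer? Cooperative calorimetry does not exclude scarce, partly open forms, and these would cap the slowing if they left the mutated site folded. But your substitution sits among the slowest amides themselves, where exchange already appears to need global unfolding. Even a partial opening that unwound this stretch should pay much of the same extra cost. Amides elsewhere that exchange by fraying or local fluctuations may barely slow, but they aren't the group you are asking about.

Finally, the substitution changes the intrinsic chemical exchange rate at that residue and the one following it. Those two may depart modestly from the common factor without shifting the group as a whole.

I would therefore expect roughly sixfold slowing of the most protected amides, with good confidence in the size if not the exact number, since an error of 0.2 kcal/mol would span about 4.5 to ninefold. Book the time with your stretched schedule.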